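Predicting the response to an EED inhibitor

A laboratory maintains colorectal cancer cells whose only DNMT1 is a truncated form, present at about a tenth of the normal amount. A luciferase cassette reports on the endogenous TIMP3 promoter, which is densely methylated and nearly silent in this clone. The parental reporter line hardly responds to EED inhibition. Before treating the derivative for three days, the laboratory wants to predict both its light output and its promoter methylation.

Predict the two separately. Expect clear induction, possibly tenfold or more but below that from DNMT1 inhibition, and expect unchanged methylation.

Borrowing the parental result can underestimate induction by an order of magnitude, because retained methylation does not guarantee intact silencing. DNMT1 also recruits histone-modifying repressors, and scarce, truncated protein probably does this poorly.

The evidence covers one allele in one cell background, so test the prediction. Run 72-hour dose series in both lines, divide treated by vehicle signal within each, and bisulfite-sequence the promoter with and without drug.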